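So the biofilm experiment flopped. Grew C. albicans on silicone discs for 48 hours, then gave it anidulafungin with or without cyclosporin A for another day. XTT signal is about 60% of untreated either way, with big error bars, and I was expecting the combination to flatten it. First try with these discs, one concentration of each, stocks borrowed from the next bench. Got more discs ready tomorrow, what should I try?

Try an anidulafungin dose range next, since a single concentration can easily miss synergy and high doses can cause paradoxical growth.

1. Test fourfold steps from 0.03 to 8 µg/mL, with and without cyclosporin A at about 10 and 50 µg/mL, in triplicate. Include cyclosporin alone, matched DMSO and cell-free discs.
2. Make fresh stocks, watch for cyclosporin precipitation, and check the anidulafungin MIC while the biofilms grow.
3. To reduce scatter, precoat discs in serum tonight, adhere 10⁷ cells/mL for 90 minutes and wash gently. Move discs to fresh wells for XTT, and read before controls saturate.

If discs are limited, drop the lower cyclosporin dose. If the curves still overlap, try 24-hour biofilms and count CFU, because XTT can miss differences in killing.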